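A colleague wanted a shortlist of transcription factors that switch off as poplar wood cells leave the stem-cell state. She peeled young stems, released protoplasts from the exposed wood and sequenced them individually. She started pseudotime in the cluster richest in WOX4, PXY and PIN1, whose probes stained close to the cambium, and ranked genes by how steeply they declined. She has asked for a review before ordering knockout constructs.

Hold the order, because this list could describe ray differentiation backward. Peeling removes most cambial initials, while ray parenchyma expresses all three markers and also stains near the cambium. First sequence laser-microdissected rays, vessels and fibers. Name each endpoint cluster where whole-transcriptome correlation and shared upregulated genes agree. If your starting cluster matches rays, make it an endpoint, seek origins among the remaining clusters and rank the genes again. Findings differ between laboratories and this may not apply to every sample, so let that comparison decide for yours.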